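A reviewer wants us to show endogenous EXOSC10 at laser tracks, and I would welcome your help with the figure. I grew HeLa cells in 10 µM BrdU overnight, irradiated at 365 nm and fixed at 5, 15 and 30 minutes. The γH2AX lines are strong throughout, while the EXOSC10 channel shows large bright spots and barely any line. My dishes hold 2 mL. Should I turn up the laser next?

Keep your laser settings. Those spots are almost certainly nucleoli, which obscure stripes and probably retain protein that could reach them. One hour before irradiating, add 2 µL of 40 µM actinomycin D per dish. The resulting 40 nM preferentially stops RNA polymerase I and disperses EXOSC10 into the nucleoplasm. Much higher doses inhibit polymerase II and compromise recruitment.

Check dispersal and background γH2AX in unirradiated cells, and retain your 30-minute point. Show an untreated dish alongside, because the improvement is only qualitatively established and pretreatment may change intensity and timing.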